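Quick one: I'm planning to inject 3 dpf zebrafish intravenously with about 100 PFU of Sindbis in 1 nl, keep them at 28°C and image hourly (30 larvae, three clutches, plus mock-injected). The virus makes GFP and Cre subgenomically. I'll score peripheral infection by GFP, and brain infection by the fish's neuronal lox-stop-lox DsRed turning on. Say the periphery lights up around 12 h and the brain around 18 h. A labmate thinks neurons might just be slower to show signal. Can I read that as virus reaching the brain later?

I'll start with whether neurons are slower to show GFP. They could be somewhat slower, but Sindbis replicates well in neurons, its subgenomic promoter is strong, and common GFP variants mature within roughly an hour. I doubt cell type alone would cost six hours. But the brain isn't being scored by GFP, so the two times come from different clocks.

In the periphery, the virus only has to replicate and make GFP. In a neuron, it has to replicate and make Cre, which must enter the nucleus and excise the stop cassette. The cell must then transcribe and translate DsRed, which has to mature and accumulate. I'd roughly allow a few hours for recombination and expression, plus anything from about an hour for fast DsRed variants to ten or more for the original protein. At 28°C, that could easily equal or exceed the whole six-hour gap. Neurons infected at the same moment as peripheral cells could give exactly this result.

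I also wonder how well an infected neuron can express a nuclear reporter. Sindbis suppresses host transcription and translation while its own subgenomic RNA keeps being translated. I can't say how strong that is in these neurons, but it would delay DsRed further and could leave some infected cells permanently without red signal. Mock-injected fish would reveal leakiness, but neither of these delays.

So I wouldn't read 12 versus 18 hours as later arrival, since reporter lag could explain all of it. I'd score first GFP in both brain and periphery, using confocal stacks deep enough to see individual brain cells, and measure the green-to-red interval in the same neurons. If brain GFP also trails by hours, that supports later brain infection, which staining for viral RNA in larvae fixed at roughly 6 to 18 hours could confirm.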